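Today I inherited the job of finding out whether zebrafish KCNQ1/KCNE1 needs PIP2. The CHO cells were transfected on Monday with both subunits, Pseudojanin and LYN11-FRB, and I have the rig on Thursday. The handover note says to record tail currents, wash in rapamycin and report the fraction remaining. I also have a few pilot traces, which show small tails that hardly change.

Those tails may already be suppressed. Pseudojanin doesn't need rapamycin to be active, and with its anchor it can wipe out most of a sensitive current beforehand. I need parallel cells with dead enzyme plus anchor. I'll choose by fluorescence, keep the near-silent cells, and measure pA/pF without rapamycin two minutes after break-in. Basal inhibition is 1 − (mean active density / mean dead density). If it's large, I'll report it, since the fraction remaining would cover only leftover current. Not every lab sees this, so I must check it here.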